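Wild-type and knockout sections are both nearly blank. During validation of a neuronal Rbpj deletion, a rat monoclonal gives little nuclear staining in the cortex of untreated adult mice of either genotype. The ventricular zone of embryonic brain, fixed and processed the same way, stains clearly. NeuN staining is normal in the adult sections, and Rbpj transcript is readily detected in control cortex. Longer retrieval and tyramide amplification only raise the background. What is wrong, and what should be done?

Check whether the rat monoclonal is T6709. Its staining can track Notch activation rather than total RBPJ, which would explain clear Notch-active progenitors and nearly blank adult neurons, where signaling is low. This may not hold in every tissue, and low abundance or masking remains possible. With blank controls, the sections say nothing about deletion, and further amplification will not help.

- Test this with a total-RBPJ antibody, such as Cell Signaling's rabbit D10A4, starting at 1:300 on both genotypes, with embryo alongside. Neuronal signal only in wild type confirms deletion, and knockout glia should stay positive.
- If controls stay blank, immunoblot cortical nuclear extracts, ideally from NeuN-sorted nuclei because glia retain RBPJ. A strong wild-type band favors masking in sections, while a faint one favors low abundance.
- Confirm deletion independently by qPCR for the floxed exons in sorted nuclei, or by BaseScope against those exons. Probes elsewhere may still detect the mutant transcript.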